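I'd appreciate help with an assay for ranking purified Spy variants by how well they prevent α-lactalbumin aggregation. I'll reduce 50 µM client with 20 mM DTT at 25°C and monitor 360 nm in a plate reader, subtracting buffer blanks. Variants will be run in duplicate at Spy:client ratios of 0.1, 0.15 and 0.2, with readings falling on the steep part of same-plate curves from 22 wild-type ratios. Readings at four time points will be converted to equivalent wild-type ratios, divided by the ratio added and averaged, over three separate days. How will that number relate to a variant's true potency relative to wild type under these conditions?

The important detail is that your readings fall on the steep part of a wild-type curve from the same plate. Scattering at 360 nm is not proportional to aggregated mass, so one might worry that back-calculation distorts the comparison. However, you only ask how much wild type gives the same signal at the same time. The nonlinearity is built into the calibration, as are that day's client preparation, DTT and temperature.

Inversion would magnify errors near a plateau, where a small absorbance difference corresponds to a large change in ratio. On the steep section, with 22 standards defining the curve, that error is small and has little reason to favour either direction. A variant behaving like wild type will return about 1, and one twice as potent, added at 0.15, will read like wild type at 0.30 and return about 2.

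Your number should therefore be a good, approximately unbiased estimate of potency relative to wild type under these conditions, averaged over the doses and times you sample. Duplicates, three ratios and separate days will reduce the remaining pipetting and aggregation noise. Since the four time points come from the same wells, calculate one mean per variant per day and report the mean and spread of those three values. Variants separated by clearly more than that day-to-day variation can be ranked with confidence, and closer ones should be treated as tied.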